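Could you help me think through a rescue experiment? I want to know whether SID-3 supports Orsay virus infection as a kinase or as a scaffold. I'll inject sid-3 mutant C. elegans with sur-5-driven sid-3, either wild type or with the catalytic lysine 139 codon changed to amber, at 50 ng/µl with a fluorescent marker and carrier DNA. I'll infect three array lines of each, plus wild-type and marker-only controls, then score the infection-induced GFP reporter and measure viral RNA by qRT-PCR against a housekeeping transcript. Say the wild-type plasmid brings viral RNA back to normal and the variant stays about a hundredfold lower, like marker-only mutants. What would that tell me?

The obvious reading is that SID-3 acts as a kinase: the wild-type gene rescues, while a change at the catalytic lysine does not. That inference needs the variant to be a full-length protein, present in normal amounts and still able to bind its partners.

Your variant would not be, because amber is the stop codon UAG. Without an amber suppressor, translation ends after residue 138, removing most of the kinase domain and everything downstream, including the SH3 domain and other regions that could provide a scaffold. Nonsense-mediated decay may also reduce the transcript. High array copy number will not make up for this, since every copy carries the same stop. The kinase and scaffold models therefore both predict viral RNA about a hundredfold lower, just like the marker-only mutants.

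Change lysine 139 to alanine or arginine instead, for example with GCT for K139A. A substitution can also destabilise a protein, so put the same small tag on both constructs and check for comparable full-length expression and intestinal localisation. Rescue by that variant would support a kinase-independent role, whereas failure despite normal expression would point to a need for catalysis.

As designed, the result would show that restoring sid-3 restores infection, confirming that its loss causes the defect, and that an early stop abolishes rescue. It would not distinguish kinase from scaffold.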